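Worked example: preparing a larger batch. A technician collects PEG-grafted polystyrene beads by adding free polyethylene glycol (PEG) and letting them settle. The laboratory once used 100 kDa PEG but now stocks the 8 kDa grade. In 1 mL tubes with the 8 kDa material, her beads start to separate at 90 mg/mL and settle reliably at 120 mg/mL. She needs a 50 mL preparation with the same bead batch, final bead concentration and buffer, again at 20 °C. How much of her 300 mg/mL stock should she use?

Begin by asking where the target concentration came from. Trouble arises when a short-chain dose for grafted beads is predicted from a long-chain result. Simple scaling suggests an increase of about 1.5-fold to sevenfold on going from 100 to 8 kDa, whereas the requirement can be 40–50-fold. That factor has limited support and serves only to position a first trial.

Here the technician measured her dose directly with 8 kDa PEG on the beads she will use. Any effect of chain length is already included in her 120 mg/mL, so she should scale the volumes in the ordinary way.

The stock volume equals the final volume multiplied by the target concentration and divided by the stock concentration. This gives 50 × 120/300 = 20 mL. Beads and buffer make up the remaining 30 mL, with fifty times the bead quantity used in a small tube.

She should mix thoroughly, hold the vessel near 20 °C and watch for sediment. A taller liquid column will take longer to clear, which is no reason to raise the dose.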